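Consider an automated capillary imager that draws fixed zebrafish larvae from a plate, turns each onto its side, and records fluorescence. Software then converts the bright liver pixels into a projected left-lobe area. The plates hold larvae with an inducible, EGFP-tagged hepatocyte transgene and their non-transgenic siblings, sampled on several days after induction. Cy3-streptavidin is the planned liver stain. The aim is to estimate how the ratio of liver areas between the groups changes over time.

Segment transgenics on EGFP and siblings on Cy3, after confirming that the two channels give matching areas in transgenics that show both. The reason follows from how pixels become bright.

Let A be the true projected area and f the fraction with enough endogenous biotin to stain. The instrument returns fA. For transgenics (T) and siblings (S),

measured ratio = (fT / fS) × (AT / AS).

A shared stain cancels only if fT equals fS. But f depends on hepatocyte condition. Under UHRF1 overexpression, it falls toward zero between 5 and 7 days post fertilization, while siblings keep staining. The measured ratio then collapses whatever the true size, and rejecting blank images discards the affected animals.

EGFP instead returns gAT, where g is the fraction expressing the reporter. Within one larva, EGFP area / Cy3 area = g / f, because true size cancels. This lets us test the substitute before staining fades.

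1. Fix overnight in 4% paraformaldehyde, transfer gradually to methanol, store overnight at 4°C, and rehydrate. Block with 3% BSA for 90 minutes, then apply 1:500 Cy3-streptavidin overnight at 4°C.
2. Omit peroxide, and add anti-GFP if processing destroys the fluorescence.
3. Acquire left views in both channels at each age, with siblings as staining controls. If Cy3 always covers every liver, f cancels and Cy3 suffices.
4. At an age with both signals, segment the channels independently, excluding gut and yolk. Calculate d = ln(EGFP area / Cy3 area) per larva.
5. Calculate the interval exp(mean d ± t × SE), using the standard error of mean d and the critical t value. Require it to lie near one relative to the effect sought, with d unrelated to size.
6. If it does, keep each group's assigned channel at all ages. If not, use histology or an independent reporter in both groups.

The derivation assumes that g stays constant, and practical support is limited to one model. Silencing or dedifferentiation could lower g, so examine some older livers anatomically. Report the labels used, and score staining loss separately.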